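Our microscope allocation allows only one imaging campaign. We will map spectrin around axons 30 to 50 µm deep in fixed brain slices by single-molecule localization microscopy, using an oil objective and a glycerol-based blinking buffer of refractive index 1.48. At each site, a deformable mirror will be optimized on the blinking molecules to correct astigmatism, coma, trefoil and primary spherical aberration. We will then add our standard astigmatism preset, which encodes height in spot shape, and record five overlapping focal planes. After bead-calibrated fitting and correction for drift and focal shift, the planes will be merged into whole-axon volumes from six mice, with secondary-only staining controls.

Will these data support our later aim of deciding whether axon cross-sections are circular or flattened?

Telling a circle from an ellipse requires height to be as trustworthy as lateral position. A 20% axial compression would make a round axon one micrometre wide look only 0.8 micrometres tall, and six mice would simply repeat that error.

Your buffer helps considerably, but 1.48 still differs from the oil's roughly 1.52. Across 50 µm, that gives about two micrometres of optical path difference. Much of this is a harmless uniform delay or the focal shift you already correct, and the mirror removes primary spherical aberration. However, the path error climbs steeply for the most oblique rays, leaving higher-order spherical terms outside your chosen modes. Assuming a numerical aperture near 1.4, I estimate a residual of the order of a tenth of a wavelength, enough to alter spot shape.

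That matters when you add the preset. Residual spherical aberration spreads the focus axially and can weaken the change in ellipticity with height. Spots may look sharp while carrying less height information than beads at the coverslip would suggest. The fit could then compress or misplace heights within each plane, and a focal shift correction would not repair it. Overlapping planes can expose the disagreement and constrain the overall scale, but cannot restore information that was never recorded.

Drift worries me less because you correct it and the overlaps help registration. Bleaching could thin out the later planes, but would mainly make an outline sparser without moving it. Nonspecific secondary binding is covered by your controls and is unlikely to form a coherent ring.

I would not yet rely on these data for shape, since distorted heights are a real risk, although their size is uncertain. At the start of the campaign, add secondary spherical correction and tune the astigmatism at depth until spots change clearly through focus. Then calibrate with those settings on small beads embedded 30 to 50 µm deep in equivalent tissue and buffer, confirming that known focus steps are recovered before you record axons.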